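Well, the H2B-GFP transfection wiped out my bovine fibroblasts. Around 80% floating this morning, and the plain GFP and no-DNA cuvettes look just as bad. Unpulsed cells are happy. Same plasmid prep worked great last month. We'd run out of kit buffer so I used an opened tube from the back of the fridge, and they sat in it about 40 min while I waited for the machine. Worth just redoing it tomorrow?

Yes, redo it, but only with fresh buffer and the machine ready. The no-DNA control clears your plasmid, so the likely killer is pulsing cells after 40 minutes in questionable buffer.

- The wait and the old buffer are the main suspects. Harvest only when the machine is free, resuspend in fresh, correctly supplemented buffer at room temperature, and pulse within about five minutes.
- A wrong programme or cuvette is next, so check both against last month's run, especially on a shared machine.

Use cells at 70 to 80% confluence, typically 0.5 to 1 million with 2 to 5 µg DNA per 100 µl. Add warm medium promptly after pulsing and transfer gently into a plate already in the incubator.

Include a no-DNA cuvette and unpulsed cells held in the same buffer. If only the pulsed cells still die, check the settings and try a gentler programme. If you want to know whether the old tube was responsible, pulse one extra sample in it immediately, but otherwise bin it.

If fresh kit buffer won't arrive tomorrow, wait for it if cells are scarce. Opti-MEM works on a square-wave machine after a small voltage titration, and lipid transfection will do if lower efficiency is acceptable. Start from your healthy stock, since today's survivors will be stressed.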